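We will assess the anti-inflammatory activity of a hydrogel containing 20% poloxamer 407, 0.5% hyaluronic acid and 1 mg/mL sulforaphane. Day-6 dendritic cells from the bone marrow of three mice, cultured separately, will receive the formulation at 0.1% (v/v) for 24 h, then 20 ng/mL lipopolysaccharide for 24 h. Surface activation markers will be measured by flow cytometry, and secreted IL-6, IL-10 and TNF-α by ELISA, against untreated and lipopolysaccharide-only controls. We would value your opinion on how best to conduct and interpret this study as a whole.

The thousandfold dilution sets the exposure at 1 µg/mL sulforaphane (about 5.6 µM), 0.02% poloxamer and 5 µg/mL hyaluronic acid. No gel persists at that concentration, so the experiment tests the dispersed formulation.

If apparent suppression later proved false despite good controls, cell death would be the first suspect, because neither control receives the formulation. However, about 5.6 µM lies in the range where sulforaphane activates Nrf2 and is generally tolerated, with substantial killing more typical at tens of micromolar. The poloxamer is also very dilute. Halving cytokine output through cell loss alone would require losing roughly half the cells, which is unlikely. A viability dye and live-cell counts in the planned cytometry will confirm this.

A second possibility is that endotoxin in the hyaluronic acid induces tolerance during pretreatment, mimicking suppression. That would probably require tens to hundreds of pg/mL or more. Low-endotoxin material at 5 µg/mL would contribute well under 1 pg/mL, so this is credible only with a heavily contaminated ingredient.

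The study is therefore sound as a test of the whole formulation. Pipette it cold, while liquid, through an intermediate dilution, and keep any medium change before lipopolysaccharide identical across groups. Gate on live CD11c-positive cells and compare treatments within each mouse. A formulation-only well would reveal activation by the preparation itself, while blank gel and matched free sulforaphane are needed if the effect is to be assigned to a particular ingredient. The likeliest result is lower IL-6 and TNF-α and blunted activation markers, with viability largely preserved. IL-10 could move either way, and a fall would not negate the finding. This pattern would show that pretreatment dampens dendritic cell activation in vitro, leaving sustained release and efficacy in tissue to be tested separately.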